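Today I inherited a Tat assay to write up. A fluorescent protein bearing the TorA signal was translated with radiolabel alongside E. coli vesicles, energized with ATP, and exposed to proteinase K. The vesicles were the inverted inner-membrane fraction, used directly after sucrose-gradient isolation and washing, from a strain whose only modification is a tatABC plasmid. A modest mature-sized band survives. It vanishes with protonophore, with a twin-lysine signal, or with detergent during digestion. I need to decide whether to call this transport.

Tat-dependent protection appears to rely on a membrane glycolipid, MPIase, as well as on the translocase and its energy supply. That becomes a practical problem when proteoliposomes are assembled from purified subunits or detergent extracts, which provide too little. It can also matter if altered cdsA regulation prevents MPIase from increasing alongside TatABC.

Neither applies to this preparation. These are native membranes taken off a gradient, and cdsA is untouched. Fusing in MPIase liposomes would be unnecessary, and I can read the gel in the normal way.

The protonophore lane shows dependence on the proton motive force, the mutant shows signal specificity, and the detergent lane shows that survival requires a closed membrane. The size shift fits cleavage by resident leader peptidase. Low yield is ordinary for inverted vesicles.

I will call it transport. To quantify it, I will sum the protected substrate, including any full-length material, and divide by the input after scaling for the amounts loaded. The three controls will go beside that value in the figure.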